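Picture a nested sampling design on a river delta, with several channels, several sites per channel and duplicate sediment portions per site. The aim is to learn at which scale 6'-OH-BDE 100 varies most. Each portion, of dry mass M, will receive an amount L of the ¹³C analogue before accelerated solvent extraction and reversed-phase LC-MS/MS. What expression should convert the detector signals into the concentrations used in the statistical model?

Begin with how the signals arise. A peak's area is proportional to the amount reaching the detector. Ordinarily, analyte and label each give one peak and suffer the same proportional losses, which cancel in their ratio.

In sediment analyzed this way, whatever the sampling design, native and labeled 6'-OH-BDE 100 each give a parent peak and a slightly earlier one. The evidence is bench observation within one laboratory's workflow. A parent-only ratio therefore uses just part of the signal associated with each.

1. Identify the areas. Acquire quantification and confirmation transitions. Because the label essentially coelutes with the native compound, its trace locates both peaks in each injection despite matrix shifts. Call the native areas P and E, and the labeled areas P* and E*.

2. Add within channels. Assuming the parent and the earlier compound respond similarly, P + E = kfN and P* + E* = k*f*L. Here N is the native amount in the portion, k and k* are response factors, and f and f* are the fractions recovered.

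3. Form the ratio. R = (P + E)/(P* + E*) = (k/k*)(f/f*)(N/L).

4. Calibrate. Sum the standards' peaks in the same way and plot R against their known amount ratios. The slope b estimates k/k*.

5. Solve. Taking f = f*, as isotope dilution does, the concentration is C = RL/(bM).

6. Measure recovery. For blank sediment spiked before extraction with a native amount S, relative recovery is 100 × CM/S.

The algebra gives a workable method without proving it better than parent-only integration. In practice, expect relative recovery of about half even with summing, for reasons that remain unknown. A native signal at the earlier position alone counts as tentative, since an unrelated isomer can produce it.

For the delta, enter C = RL/(bM), calculated from summed areas, for every portion, and report the measured recovery with the variance estimates.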